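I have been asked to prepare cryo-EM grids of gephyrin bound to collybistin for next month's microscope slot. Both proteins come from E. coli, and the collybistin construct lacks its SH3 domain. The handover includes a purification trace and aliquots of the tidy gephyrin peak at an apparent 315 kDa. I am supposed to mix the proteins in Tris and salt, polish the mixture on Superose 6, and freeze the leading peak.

Those grids would probably show gephyrin alone. My aliquots are trimers, which form no column-stable complex in plain buffer even with SH3-free collybistin, probably because their E-domain dimerization is suppressed. I will repurify gephyrin and keep the higher oligomers near 1.2 MDa. That pool assembles unaided, and brain lipids rescue trimers, but oligomers plus lipid yield most. So I will mix oligomers, collybistin and detergent-solubilized Folch lipids at about 17 µM each, then collect the void peak, apparently above 5 MDa. Before freezing anything, I need both proteins on its gel and single-protein runs with lipid for comparison.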